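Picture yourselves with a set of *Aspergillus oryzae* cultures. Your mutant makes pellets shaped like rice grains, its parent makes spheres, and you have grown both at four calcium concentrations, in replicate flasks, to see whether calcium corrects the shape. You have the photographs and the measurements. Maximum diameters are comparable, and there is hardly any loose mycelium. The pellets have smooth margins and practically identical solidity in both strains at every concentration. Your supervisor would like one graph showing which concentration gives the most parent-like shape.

The customary thing to put on that graph is the morphology number. Let us think for a moment about whether we can trust it.

For an approximately elliptical object, you can estimate it by dividing solidity by aspect ratio and raising the answer to the power 1.5. A ratio stays put when its top and bottom shrink in proportion. That can happen in a recovering fungus, when tufts of normal hyphae break out of an otherwise stunted surface. The pellet becomes more ragged as it becomes rounder, and the number conceals the improvement.

Now, what did I tell you about our margins? They are smooth, and solidity is the same everywhere. The top of our ratio is fixed, so any improvement in aspect ratio will come straight through in the score. We can go ahead and use it.

First, take the area A, maximum diameter D, aspect ratio AR and solidity S of each pellet. Remember that solidity is the area divided by the area of the convex hull.

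Second, work out MN = 2√A × S / (√π × D × AR), keeping your units consistent. A perfect circle gives one, and our rice grains will give less.

Third, reduce each flask to its mean. You added calcium to flasks, so flasks are your replicates, however many pellets you photographed.

Fourth, draw the graph, with calcium along the bottom, morphology number up the side and a different symbol for each strain.

Fifth, find the difference between mutant and parent at each concentration, and put a confidence interval on it using those flask means.

Finally, pick the concentration with the smallest difference. If you cannot distinguish it from its neighbour, call the two a tie. That one graph answers your supervisor's question.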